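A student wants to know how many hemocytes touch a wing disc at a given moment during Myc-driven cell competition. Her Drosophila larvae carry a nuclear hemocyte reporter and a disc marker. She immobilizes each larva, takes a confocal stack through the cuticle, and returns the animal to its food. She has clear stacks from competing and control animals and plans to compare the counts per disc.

**1. When can sample handling distort a count like this?**

It happens when discs are dissected and washed. Unwashed discs carry a variable load of loose hemocytes that can hide recruitment, while vigorous washing strips even tightly held cells. About three or four gentle 10-minute washes after fixation can reveal the difference, because controls lose more cells. Results are mixed between labs, so anyone counting that way should first plot counts against wash number for controls and a known recruiting condition.

**2. Does that concern apply to these stacks?**

No. She imaged through the cuticle of intact larvae, so no cells were rinsed away. Her question also concerns all hemocytes touching the disc, which makes loose contacts part of the answer. A wash series would measure something else.

**3. How should she proceed?**

She should go ahead as planned. She can define contact by one rule, count blind to genotype, and compare the groups with the larva as the independent unit. She should report hemocytes in contact per disc, along with the spread.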